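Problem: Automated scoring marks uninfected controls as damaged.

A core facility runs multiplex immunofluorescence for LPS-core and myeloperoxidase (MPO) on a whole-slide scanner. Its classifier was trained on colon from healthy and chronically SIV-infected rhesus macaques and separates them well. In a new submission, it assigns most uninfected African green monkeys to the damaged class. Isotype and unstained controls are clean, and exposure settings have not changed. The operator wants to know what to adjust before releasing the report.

Likely cause: The classifier has learned what is normal for rhesus. Healthy green monkey lamina propria holds more LPS and MPO-positive cells, sometimes reaching infected rhesus levels, beneath an unbroken epithelium. Retained material and resident cells fluoresce too, so no scanner can turn these signals into a ranking of species by leakiness.

Remedy:

1. Withdraw the shared classes. Export 100 × positive area / tissue area and compare each animal with the uninfected range for its own species. This is the essential correction.
2. Add claudin-3 and measure 100 × damaged length / total length over three or four epithelial stretches.
3. Scan colon and axillary node for both LPS and E. coli, keeping infected rhesus as a positive control. Healthy green monkey nodes should be nearly blank.
4. Cross-check against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

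Report damage when a rise over baseline comes with epithelial breaks and distant spread. Green monkey reference data are thin, so build the range from locally processed controls.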